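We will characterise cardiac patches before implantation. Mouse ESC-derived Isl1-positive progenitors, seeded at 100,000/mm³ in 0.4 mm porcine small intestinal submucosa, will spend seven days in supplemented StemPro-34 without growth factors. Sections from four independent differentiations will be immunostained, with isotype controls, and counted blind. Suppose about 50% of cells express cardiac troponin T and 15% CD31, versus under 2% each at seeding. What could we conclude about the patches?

Counting immunostained cells works best when the support is blank and each signal belongs to an identifiable nucleus. Your scaffold is less clean than a coverslip: it contains autofluorescent collagen and may retain porcine nuclear material and vessel remnants. Isotype controls address background but would miss genuine cross-reaction with pig CD31. Still, each cubic millimetre receives 100,000 mouse cells, so remnants would have to be abundant and look like nucleated cells to supply 15% of the count. That is unlikely in properly decellularised material, and intestine offers no plausible source of that much cardiac troponin T. An unseeded section would readily confirm this. Crowding may misassign some cytoplasm to neighbouring nuclei, but cannot reasonably turn under 2% into 50%.

The scaffold is also biologically active. Its matrix and retained growth factors may influence differentiation, survival or proliferation, even when you add no growth factors to the medium. That would matter if you claimed that the cells differentiate independently of their surroundings, or that the scaffold caused the change. Here you are measuring the finished patch, so any such influence is already part of the product you will implant.

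Finally, percentages can rise through selection. Explaining the troponin result this way would require the rare initially positive cells to become more than 25-fold enriched, through massive death of the others or much faster growth. Differentiation is far likelier, since cardiomyocytes and endothelium are expected descendants of Isl1-positive progenitors.

You can conclude that, over seven days in the scaffold without added growth factors, the progenitors yield a mixed population in which about half the cells express a cardiomyocyte marker and about 15% an endothelial marker. You would therefore be implanting substantially differentiated patches. Assuming the markers do not overlap, roughly a third of the cells remain unidentified, and the staining does not establish maturity, electrical coupling or functional vessels.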